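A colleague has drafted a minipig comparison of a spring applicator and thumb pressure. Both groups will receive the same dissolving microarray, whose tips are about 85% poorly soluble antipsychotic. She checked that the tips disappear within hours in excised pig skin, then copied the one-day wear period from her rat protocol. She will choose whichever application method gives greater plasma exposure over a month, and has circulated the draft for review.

The comparison needs a wear time established in live minipigs first. Tips this rich in poorly soluble drug can take days to dissolve there, possibly because the skin supplies less water than buffer-soaked tissue or thin rat skin. Tips still attached after one day leave with the backing. Both groups could then receive almost no depot, making a useful applicator look worthless.

Pilot both application methods under the final dressing for 24 hours, 48 hours and a longer period. If that is impossible, cross these periods with application method in the main design. Image insertion, since shallow penetration also leaves tips on the patch. Examine removed patches microscopically, assay patches, dressings and wipes, and sample plasma before and after removal.

Adopt the shortest tolerated wear at which tips are gone, residual drug levels off and exposure persists. Then compare the methods by area under the plasma curve per loaded dose.

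The evidence for two days is thin, so let the pilot decide. The extra day could matter far more than the applicator.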